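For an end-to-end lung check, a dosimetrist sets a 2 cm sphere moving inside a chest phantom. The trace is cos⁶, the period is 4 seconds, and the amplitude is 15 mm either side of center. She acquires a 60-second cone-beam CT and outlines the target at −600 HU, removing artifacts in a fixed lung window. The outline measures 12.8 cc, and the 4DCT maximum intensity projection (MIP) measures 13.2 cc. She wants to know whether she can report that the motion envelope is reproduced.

Begin with the geometry. A sphere of diameter d fills V = πd³/6. Moving it through a distance 2A adds a cylinder of cross-section πd²/4, making the envelope V + πd²A/2. Here that is 4.2 + 9.4 = 13.6 cc.

Next consider the sampling. A position reconstructs faithfully when the sphere is seen there from a wide spread of angles. The number of visits to inhale equals the scan time divided by the period. A 6-second scan allows only one or two brief visits. With this sphere and waveform, amplitudes of 15 mm or more would then collapse the outline to roughly 1.2V, or 5 cc, around exhale.

Her acquisition lasted 60 seconds, giving 60/4 = 15 visits distributed around the rotation. The cause of that collapse is absent, so the ordinary comparison applies.

Her two volumes differ by 0.4 cc, and both approach the geometric value. She should register on the stationary phantom body and check overlap as usual, expecting Dice near 0.8. If the positions agree, she can report the envelope as reproduced.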